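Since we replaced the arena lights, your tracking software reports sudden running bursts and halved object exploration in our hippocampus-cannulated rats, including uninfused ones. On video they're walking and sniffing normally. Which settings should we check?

Check the detection threshold and background image first, because the tracker is probably jumping to new reflections or shadows. Replay a burst with the tracking overlay to see which fix applies.

1. If the point leaps off the rat, capture a new background, reset the contrast threshold and subject size limits, and mask everything outside the arena.
2. If nose and tail swap, or the point catches the headcap, adjust contour settings and diffuse the light.
3. If the image pulses or bands, lock exposure and gain, with the shutter at 1/100 s for 50 Hz mains or 1/120 s for 60 Hz.

If you film in infrared, add an illuminator, since LEDs emit almost none. Retrack affected videos and validate a few by hand, scoring them all manually if disagreement persists.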